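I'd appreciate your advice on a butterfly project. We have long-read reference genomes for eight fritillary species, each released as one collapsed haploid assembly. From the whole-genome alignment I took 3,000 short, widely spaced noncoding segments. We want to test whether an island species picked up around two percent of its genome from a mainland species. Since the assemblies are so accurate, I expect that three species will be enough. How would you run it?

Collapsed assemblies give you just one sequence per species, however accurate the reads. With such data, bpp may decisively support two percent introgression under one species set or gene-flow model and reject it under another. Queue all eight fritillaries now. Add alternative triplets and sets of around five covering lineages with substantial hybridization elsewhere, then fit both larger sizes with that hybridization present and absent. How often verdicts flip is unknown, so compare yours. Only consistent support, including from all eight, justifies the claim. Anything conflicting should be published as unresolved.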